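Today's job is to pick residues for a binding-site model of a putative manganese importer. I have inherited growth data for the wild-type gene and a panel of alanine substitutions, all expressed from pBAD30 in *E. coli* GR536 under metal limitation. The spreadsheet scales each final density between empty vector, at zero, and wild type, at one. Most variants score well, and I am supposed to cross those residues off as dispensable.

Every score depends on what zero means. This host harbours ϕ80 as a prophage, and unmodified pBAD30 encourages it to lyse the cells. Simply occupying the cloning site can ease that. A dead protein could therefore score well, and I would discard exactly the residue I am looking for.

Before modelling, I need a trustworthy zero. I will run the host alone, empty vector, an unrelated insert and wild type in both limited and replete medium. Six-minute readings on linear axes should expose any stall under roughly OD600 0.25 that the final densities concealed. Supernatants collected then will go onto sensitive lawns in tenfold dilutions, so I can compare phage titres.

If the unrelated insert tracks the bare host without collapsing, it becomes my reference. Wild type must beat it specifically under limitation, or I have no activity to map. Only then will I remeasure the variants.

Could I adjust the old spreadsheet using the titres? No, they do not convert into lost optical density. Nor can I assume that all inserts protect equally, since the mechanism is unknown, so I will inspect each variant's early curve too.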